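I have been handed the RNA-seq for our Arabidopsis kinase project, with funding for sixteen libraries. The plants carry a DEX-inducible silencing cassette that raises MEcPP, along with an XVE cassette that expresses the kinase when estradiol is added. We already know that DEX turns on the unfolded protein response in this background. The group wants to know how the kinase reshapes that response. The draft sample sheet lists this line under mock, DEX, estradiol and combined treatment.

The key contrast on that sheet changes kinase abundance and steroid exposure at once. Estradiol can weaken MEcPP-triggered BiP3 and spliced bZIP60 induction in plants without XVE, even with normal silencing and MEcPP. Sequencing would record that just as qPCR would, and I could report false relief or miss an enhancement. I need the parent on both inducers more than I need unstressed libraries.

1. I will give everything DEX and assign four independent pools each to parent plus vehicle, parent plus estradiol, kinase line plus vehicle and kinase line plus estradiol. If we have an empty-vector line in the silencing background, it can replace the parent and cover XVE activation too.

2. I will find the lowest dose and shortest exposure that reliably produce the kinase. Treatment will start after germination, since germinating on estradiol can stunt even the parent.

3. I will treat and harvest all groups together, balance them across library batches, and confirm comparable silencing and MEcPP.

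4. Before sequencing, I will check both markers in the parental RNA by qPCR. If estradiol nearly erases the response, or induction takes a long exposure, I will compare independent constitutive lines with the parent instead.

5. I will fit the counts in DESeq2 with ~ genotype + estradiol + genotype:estradiol, using parent and vehicle as reference levels. The interaction is the kinase line's log2 estradiol response minus the parent's. I will report it with confidence intervals and adjusted P values. A gene that falls equally in both lines provides no evidence of kinase action.

6. I will compare the two vehicle groups for leaky expression or insertion effects.

These libraries cannot show induction over baseline or what the kinase does without stress, so those groups come next if money appears. Little is known about the suppression beyond those two markers, including its mechanism and dose dependence. My parental contrast will show which genes it affects here.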